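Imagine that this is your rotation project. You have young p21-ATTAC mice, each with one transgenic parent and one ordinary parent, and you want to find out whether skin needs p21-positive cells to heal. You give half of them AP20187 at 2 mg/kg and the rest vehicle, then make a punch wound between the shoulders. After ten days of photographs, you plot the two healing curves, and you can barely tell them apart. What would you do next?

Most people would inject later, to let senescent cells accumulate. But skin keeps p21 mRNA ready, makes the protein about ninety minutes after injury, and needs those cells early. Suspect transgene dosage first. Your mice have one copy, which probably provides too little caspase. Intercross them, identify the quarter with no empty locus, and repeat the same regimen in those homozygotes, comparing closure on days one to three. Not every lab sees the same thing, so stain for p21 protein a day after wounding and see whether the dermal cells really disappeared.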